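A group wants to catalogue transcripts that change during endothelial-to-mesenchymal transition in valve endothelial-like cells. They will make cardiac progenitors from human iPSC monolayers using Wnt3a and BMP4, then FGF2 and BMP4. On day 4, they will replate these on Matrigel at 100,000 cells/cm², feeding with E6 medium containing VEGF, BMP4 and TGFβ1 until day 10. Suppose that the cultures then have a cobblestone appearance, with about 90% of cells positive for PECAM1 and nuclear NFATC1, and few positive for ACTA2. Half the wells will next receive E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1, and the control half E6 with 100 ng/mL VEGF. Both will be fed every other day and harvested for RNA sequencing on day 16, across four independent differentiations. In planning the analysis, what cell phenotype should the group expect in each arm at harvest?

Cobblestone morphology, PECAM1 and nuclear NFATC1 together support an endocardial-like identity on day 10, but they say little about its stability. These cells will have spent six days in BMP4 and TGFβ1, signals that drive endocardium toward mesenchyme in developing valves. Since ACTA2 can rise late in that process, its scarcity does not exclude a transition already beginning.

In the treated arm, withdrawing VEGF and supplying abundant TGFβ1 should carry that process forward, with loss of junctions, elongation and increased matrix expression. FGF2 can restrain ACTA2 induction, but it also supports mesenchymal growth, so it is more likely to make the cells fibroblast-like than to keep them endothelial.

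What would hold the control cells in their starting state for six more days? VEGF favors endothelial survival and identity, and removing the added TGFβ1 and BMP4 will help. However, E6 is a minimal medium with no inhibitor of TGFβ signaling, the cells can make their own TGFβ, and Matrigel can supply more. Immature endothelium derived from iPSCs is prone to mesenchymal drift even without such priming. The roughly 10% of cells lacking the endothelial markers could also expand. VEGF alone is therefore unlikely to preserve the day 10 population, though results on how long such cells stay stable differ between labs.

If both arms move toward mesenchyme, transcripts that rise in both will show little difference on day 16. Central transition genes could then be missing from the catalogue, while direct responses to VEGF, FGF2 and TGFβ1 dominate it. Four differentiations would not expose this, because the same drift could recur in each, and the controls would still look reassuringly more endothelial than the treated cells.

The group should expect a largely mesenchymal treated arm and a mixed, partly transitioned control arm, with reduced PECAM1 and some ACTA2-positive cells. Drift in the controls is probable, although its extent is quite uncertain. They should collect day 10 RNA from each differentiation as the reference for both arms, and costain day 16 wells for PECAM1 and ACTA2 to see what mixture was sequenced.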